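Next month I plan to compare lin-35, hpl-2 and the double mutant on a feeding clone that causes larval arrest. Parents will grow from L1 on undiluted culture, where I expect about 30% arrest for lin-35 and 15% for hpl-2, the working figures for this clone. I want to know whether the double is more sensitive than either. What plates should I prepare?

I should prepare ordinary undiluted plates and keep the planned feeding schedule.

Weakening is needed when a single mutant already arrests almost completely, leaving the double nowhere to go. That is the problem with cel-1 in lin-35. There I would use a 2:1 mixture with vector together with 24-hour adult feeding, and accept about 5% arrest, since roughly half of the doubles still arrest.

My clone puts the singles at around 30% and 15%. Even the more sensitive one leaves some seventy percentage points in which to see an increase. Whether the dose curve is steep or shallow makes no difference to that, and diluting or shortening the feed would solve no problem I have.

I'll seed all the RNAi plates from one culture, run the three genotypes together at one temperature, and collect timed egg lays. Each strain gets vector plates, and I'll score it when those animals are adults. I'll repeat on separate days at full strength and call enhancement if the double is clearly above both singles.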